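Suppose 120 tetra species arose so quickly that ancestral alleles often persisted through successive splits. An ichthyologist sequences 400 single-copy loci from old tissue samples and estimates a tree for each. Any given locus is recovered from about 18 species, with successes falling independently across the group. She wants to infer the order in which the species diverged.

Let m be the probability that a species is absent from a locus. Four given species occur together with probability (1 − m)⁴, so G loci cover their quartet G(1 − m)⁴ times on average. With 400 loci, that is 25 times at m = 0.5. Here m = 0.85, giving about 0.2, so most quartets are never observed.

Hybrid weighted ASTRAL discounts doubtful quartets, and it surpasses ASTRAL-III for m between 0.2 and 0.6. Around 0.8, it can fall behind. The calculation shows how scarce information becomes, but the actual cause of the reversal remains unknown.

She should therefore analyze the original gene trees with Asteroid, unweighted ASTER and ASTRAL-III, flagging clades that differ. Asteroid generally does best among them. If m exceeds 0.9, ASTRAL-III may itself struggle, and she should add Asteroid's splits to its search.

The derivation assumes independent losses. When loci are confined to clades, support-weighted ASTRID is preferred instead.

These boundaries are thinly supported. She can check them by simulating loci with her absences and comparing Robinson–Foulds errors across paired replicates.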